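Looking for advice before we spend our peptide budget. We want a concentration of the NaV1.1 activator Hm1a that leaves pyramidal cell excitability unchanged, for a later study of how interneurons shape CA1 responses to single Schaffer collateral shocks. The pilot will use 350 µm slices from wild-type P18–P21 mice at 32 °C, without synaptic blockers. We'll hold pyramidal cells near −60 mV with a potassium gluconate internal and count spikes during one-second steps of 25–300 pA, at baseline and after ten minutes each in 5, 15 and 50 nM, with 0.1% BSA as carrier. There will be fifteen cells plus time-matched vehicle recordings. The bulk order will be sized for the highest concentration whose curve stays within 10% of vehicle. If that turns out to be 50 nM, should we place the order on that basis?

Spike counts during long somatic steps mainly reflect input resistance, threshold and the currents governing sustained firing. The later study depends on something different, namely how a brief dendritic EPSP reaches the soma and triggers a spike. An unchanged curve supports the order only if it would reveal the off-target actions that matter for that response.

Several possible causes of a misleadingly flat result are reasonably covered. BSA limits peptide adsorption, time-matched vehicle recordings account for drift, and cumulative application gives thirty minutes of exposure, although only ten at the top dose. Without blockers, increased inhibition could offset direct excitation, but stepping one pyramidal cell recruits little of the network, so this would depend mostly on spontaneous interneuron firing and is a secondary concern.

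The more specific gap is potassium channel inhibition. Hm1a also inhibits Kv2 and Kv4 channels, generally at higher concentrations than those that affect NaV1.1, so 50 nM cannot simply be assumed selective. A substantial Kv2 effect would probably alter repetitive firing. Kv4 channels, however, are partly inactivated at −60 mV, and most of the remainder inactivate early in a one-second step. They are also concentrated in CA1 apical dendrites, far from the pipette. Partial inhibition could therefore leave spike counts within 10% of vehicle while enlarging a single Schaffer collateral EPSP arriving at a more negative resting potential. In the later study, that could mask or distort the effect attributed to interneurons.

Whether 50 nM actually does this is uncertain, but there is good reason to be confident that the pilot could miss it. The order should not rest on the step curves alone. Before purchase, some of the pilot cells should be used to compare single-shock EPSPs and spike probability in 50 nM and vehicle, from about −70 mV, with GABA-A and GABA-B receptors blocked and CA3 cut away to prevent bursting. The order should then be sized for 50 nM if those responses are also unchanged, and otherwise for the highest lower concentration that passes the same test.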